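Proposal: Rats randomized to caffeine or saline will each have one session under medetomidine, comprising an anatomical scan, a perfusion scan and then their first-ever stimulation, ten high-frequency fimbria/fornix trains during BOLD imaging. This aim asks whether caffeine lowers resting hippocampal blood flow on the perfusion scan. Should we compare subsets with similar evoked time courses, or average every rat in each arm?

Review: Whole-group means can mislead when subjects divide into two states, because the proportions then influence the result. Such a division is likely during your sessions. The first train produces a sustained hippocampal response in about half of rats, probably through afterdischarges, and their late responses differ too. For evoked amplitudes, one would classify by that first response and compare late trains within class.

However, the division can affect only what is measured after it arises. Your perfusion data will be complete before any rat has ever been stimulated, so afterdischarges cannot alter them.

Take the second option. Calculate one resting flow value per rat, include every animal, and report the caffeine minus saline difference with its confidence interval. This keeps both your full sample size and the protection of randomization.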